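A yeast geneticist would naturally take a mutation that ruins binding in vitro to ruin it in cells. However, the kinase Cdc5 still reaches its chromosomal partner in substantial amounts after losing its phosphate-binding residues. The rest of its binding groove may sustain the contact, but an observer could easily invent a second recruitment route.

Pharmacologists face a similar temptation. The receptor inhibitor LDN-193189 erases a response to one growth factor, BMP, yet leaves part of the same response to another, TGF-β. The receptor can seem unnecessary, although possibly it still assists while inhibited. Both errors send people searching for a new cause when the old one was never fully removed.

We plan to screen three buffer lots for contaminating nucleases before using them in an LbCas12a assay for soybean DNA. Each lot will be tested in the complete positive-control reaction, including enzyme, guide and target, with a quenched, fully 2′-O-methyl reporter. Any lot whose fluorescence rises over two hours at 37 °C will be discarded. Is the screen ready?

This design assigns all signal to an outside cause because the known cause has supposedly been excluded. If the exclusion is only partial, a plentiful known cause can produce that signal unaided.

The methyl groups correspond to the mutation and the inhibitor, and contamination to the imagined second route. Cas12a itself could brighten every well and condemn three clean lots. Unlike an essential kinase, though, it can simply be left out.

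Activated LbCas12a can cleave reporters carrying 2′-O-methyl or phosphorothioate at every position. Since laboratories differ on this, test each lot with the full reaction, without target and without Cas12a. A rise that requires both enzyme and target points to Cas12a. Screen for contaminants with plain DNA in the enzyme-free wells. If a control must survive the complete reaction, make it wholly of locked nucleic acid, as partial substitution only slows or steers cleavage, and verify that it matches its no-target baseline for more than two hours.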